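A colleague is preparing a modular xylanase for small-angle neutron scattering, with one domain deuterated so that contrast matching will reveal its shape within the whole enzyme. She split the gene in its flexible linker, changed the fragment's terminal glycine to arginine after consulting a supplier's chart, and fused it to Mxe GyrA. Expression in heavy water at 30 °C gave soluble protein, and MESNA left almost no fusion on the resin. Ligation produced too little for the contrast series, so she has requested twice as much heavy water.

Review: The construct should be revisited before that order is placed. Neutron samples depend on the same chemistry as segmentally labeled NMR samples, and efficient cleavage on resin describes only the fusion that arrived intact. Final yield multiplies four terms: total fusion made, the share intact at harvest, the share thiolyzed and the share ligated.

The second term was never measured. Arginine, like lysine and glutamine, can let the junction hydrolyze during growth, so something approaching half of her deuterated domain may have been discarded in the flow-through. The most valuable change is to restore the native glycine. Although charts discourage it, it commonly limits that waste to a tenth or so and gives good thioester recovery. She should also prepare an alternative junction.

Laboratories disagree on how dependable this is, and it should not be presumed for other inteins or for junctions within folded structure. She can check it cheaply in ordinary water with a six-hour induction at 25 °C. On a gel free of thiols, intensity divided by molecular mass gives relative moles, and the loss equals moles of free intein divided by moles of free intein plus fusion. A high value calls for the alternative junction or growth at 18 °C. Since the latter lowers expression, intact fusion per liter should decide.

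She should then load chitin with no thiol present and apply 200 mM MESNA in well-buffered HEPES, pH 7.4, for no less than 12 hours at room temperature. A bead sample will reveal incomplete release, and a mass 124 Da above the acid will establish the thioester.

The other fragment deserves attention too. If it comes from Ssp DnaB, cellular losses can be total, and a protease could expose its cysteine instead.

Heavy water should be ordered only after a test ligation near 1 mM, solubility permitting. Leftover fragments can be religated, and if the enzyme forms homodimers, the fully ligated fraction will be roughly the efficiency squared. The product needs a xylanase assay because of its engineered junction. If soluble fragments still couple poorly, split-intein trans-splicing in vitro is worth considering, at the price of a more heavily altered linker.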